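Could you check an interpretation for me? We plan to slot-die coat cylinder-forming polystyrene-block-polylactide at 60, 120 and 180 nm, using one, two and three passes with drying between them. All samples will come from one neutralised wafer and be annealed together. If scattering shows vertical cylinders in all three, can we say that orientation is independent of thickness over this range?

Variation in surface treatment or heating would be most people's concern, but your shared wafer and anneal take care of that.

What catches my eye is that your thick samples are repeats of your thin one. If the units of a stack organise themselves before they blend, the whole can inherit the behaviour of a single unit, however many you pile up.

You might thus be observing the preference of a 60 nm layer three times over. You would report a wide thickness window, and someone casting 180 nm in one pass might fail to reproduce it.

Successive blade coats of PS-b-PMMA can take a lasting orientation different from that of one equally thick coat, apparently because domains form in each layer before the boundary heals. Your polymer, coater and third layer all go beyond that evidence, so this needs a test.

Measure thickness after every pass to see whether earlier coats survive. Add single-pass films at 120 and 180 nm, anneal them with the stacks, and compare cross-sections. If they too are vertical throughout, your claim is supported. If only the stacks are, report vertical order as a property of films built from 60 nm layers.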